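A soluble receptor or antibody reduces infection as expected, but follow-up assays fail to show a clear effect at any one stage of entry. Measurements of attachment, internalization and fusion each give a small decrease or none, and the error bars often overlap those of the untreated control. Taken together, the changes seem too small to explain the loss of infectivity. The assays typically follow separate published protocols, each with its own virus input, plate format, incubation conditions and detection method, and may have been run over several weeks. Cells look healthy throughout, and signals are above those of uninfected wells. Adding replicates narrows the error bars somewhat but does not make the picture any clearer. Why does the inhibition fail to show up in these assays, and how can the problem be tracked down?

Most likely, the assays are not testing the conditions under which you saw inhibition. Binding and fusion protocols often use far more virus than infectivity assays, so the inhibitor may be depleted or the signal saturated. Differences in preincubation, temperature and washing also change occupancy, especially for a soluble receptor that dissociates quickly. If the virus attaches in stages, binding on ice may mostly report initial tethering and miss a block of firmer attachment at 37°C. Replicates cannot correct any of this.

The next possibility is that the assays follow the wrong particles. Noninfectious particles usually dominate a stock, so bulk binding and uptake can look normal while the productive route is blocked. A signal above uninfected wells may also be virus stuck to plastic or spontaneous dye transfer. Finally, small effects multiply: three steps each retaining 70% leave only 34% of infection, provided each is measured relative to the preceding step.

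The quickest test is to measure infectivity under each assay's exact conditions. If inhibition disappears, you have found the mismatch, and should lower the virus input or raise the inhibitor concentration. If it persists, check that the assay responds proportionally to threefold virus dilutions and detects a known blocker of that step. Include cell-free wells and, for internalization, a sample kept cold and then stripped or quenched.

Then run one matched experiment with a single virus stock, cell batch and plate format. Split the same premixes, at zero and roughly the IC50, IC90 and ten times the IC90, across all readouts, including infection. Bind for an hour at 4°C, wash, and warm with inhibitor maintained. Since cold binding may or may not predict warm binding, also inoculate parallel wells directly at 37°C for 20 minutes, then replace the medium, keeping the inhibitor. Sample at about 0, 15, 30, 60 and 120 minutes, because a late endpoint can hide a delay or mistake degradation for poor binding. In the warm wells, count total particles per cell without stripping, and score the penetrated fraction separately. Multiplying their treated-to-control ratios estimates relative capsid delivery, which you can compare with infection. Look for the step or combination of steps whose dose response tracks infectivity.

If validated assays still show nothing, use infection itself as the readout, adding inhibitor before attachment, after attachment and at intervals after warming. Also test for aggregation or irreversible inactivation by diluting the premix well below the inhibitory concentration before titrating. If the assay allows multiple rounds, check whether the real effect is on release or spread.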